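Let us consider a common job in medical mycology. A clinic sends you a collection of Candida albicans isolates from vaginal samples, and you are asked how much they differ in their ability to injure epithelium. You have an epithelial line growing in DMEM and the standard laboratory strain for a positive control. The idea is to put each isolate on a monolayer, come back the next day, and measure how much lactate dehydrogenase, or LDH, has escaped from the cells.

Move the infection into RPMI-1640, leaving out serum and phenol red. That one decision can determine whether you have anything to measure.

Candida injures these cells by growing hyphae, which release candidalysin. In serum-free DMEM, most vaginal isolates stall as yeasts or short germ tubes. Your laboratory strain is an exception, so you could get a beautiful positive control beside a whole row of false negatives. Could serum fix that? It would add LDH to your background and make even poor filament formers clump into hyphal masses, so leave it out.

Here is the schedule. Begin with a 96-well plate at roughly fifty thousand cells a well, ideally in RPMI with ten percent serum. Once they are confluent, give them a night in RPMI without serum. On infection day, replace that with a hundred microlitres of your clear, serum-free RPMI. Suspend the yeasts in the same stuff at five thousand per millilitre and add a hundred microlitres. That makes five hundred yeasts to fifty thousand cells, or one to a hundred. Every plate also gets reference wells and uninfected wells. Allow twenty-four hours at thirty-seven degrees in five percent carbon dioxide, centrifuge lightly, and assay the liquid above the cells.

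Write this down: relative damage is 100 × (isolate − uninfected)/(reference − uninfected). Scores of around ten to thirty are ordinary, so don't be disappointed by them.

Rehearse with a few isolates first. You should see hyphae, undisturbed control monolayers, and signals that clear background each time. When the reference is the sole responder, doubt your setup. Once it works, rank the isolates on repeated, independent damage measurements, because neither symptoms nor hyphal counts will reliably do it for you.

The evidence here is narrow, coming from A431 cells, and the failure in DMEM is thinly documented. Whether a heavier inoculum would overcome it is unknown. With another cell line, try both media yourself.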